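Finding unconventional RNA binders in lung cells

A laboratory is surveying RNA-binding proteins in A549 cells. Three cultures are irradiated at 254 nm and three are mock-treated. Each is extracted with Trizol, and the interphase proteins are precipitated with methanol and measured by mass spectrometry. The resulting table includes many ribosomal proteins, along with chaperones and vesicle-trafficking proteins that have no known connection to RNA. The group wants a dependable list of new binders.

Most people would first test irradiated against mock samples and accept every significantly enriched protein. However, crosslinked complexes cause more uncrosslinked protein to be recovered, so a nonbinder can be strongly enriched every time. Such hits should be reported as UV-enriched candidates. Establishing binding takes six steps, of which the first and last are decisive.

1. Grow two SILAC populations, irradiate one, and combine equal amounts before extraction. Free protein from each then has the same chance of recovery.

2. Replace methanol precipitation, which also brings down free protein. Emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and perform at least five cycles of gentle inversion and one-minute rests. Vortex, centrifuge, and wash the pellet in 95% methanol. Remove DNA and precipitate again. Optimize for RNA retention with little RNase-insensitive protein.

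3. Convert each protein's irradiated (CL) and unirradiated (nCL) signals into a bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and a bound fraction, (CL − nCL)/(CL + nCL). Both describe the pooled preparation, and neither measures occupancy in cells.

4. Estimate purity as bound intensity summed over all proteins, divided by total intensity. Around 90% is attainable.

5. Compare candidates with known binders on both S/N and abundance. Clean preparations make even trace proteins significant, probably through rare nonspecific crosslinks. Doubt scarce proteins and those with S/N below 1, and demand S/N above 3 for comparisons between conditions.

6. Before adding protease, run equal RNase-treated and untreated aliquots on SDS-PAGE and immunoblot. Include unirradiated material, nucleolin as a known binder, and β-tubulin as a nonbinder, and stain for RNA to verify digestion. RNA retards crosslinked protein, so list a binder only when RNase strengthens its normal-mass band. For that band, S/N = (treated − untreated)/untreated.

Equal bands indicate mostly free protein, whatever the enrichment. They cannot exclude rare or poorly crosslinked binding, which needs an independent in-cell assay. Experience with this procedure comes mainly from cultured human cells at 254 nm, so check the control proteins first in other systems.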